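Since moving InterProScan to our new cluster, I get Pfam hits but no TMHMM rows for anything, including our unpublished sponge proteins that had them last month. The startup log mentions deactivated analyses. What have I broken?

You probably haven't broken anything. TMHMM is licensed separately and isn't shipped with InterProScan 5, so a fresh installation deactivates it when it can't find the binary or model. Pfam is bundled, which is why it still works.

Run interproscan.sh with no arguments and read the TMHMM entry under deactivated analyses, which should name the missing resource. Then check that location with ls -l from a compute node.

- If the files are absent, which is likeliest, copy them from the old cluster if your licence allows, or download TMHMM 2.0c from DTU Health Tech, free for academic use. You need both the decodeanhmm binary and the model file.
- If they exist elsewhere, correct binary.tmhmm.path and tmhmm.model.path in interproscan.properties. Use absolute paths, and point the first at decodeanhmm itself rather than the tmhmm wrapper script. Look for symlinks to the old filesystem too.
- If the paths are right, check that compute nodes can read the directory and that the binary is executable and the 64-bit Linux build. Also check that your job isn't loading a different InterProScan through a cluster module.

To confirm the fix, take a sponge protein that had helices last month and submit this as a cluster job:

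interproscan.sh -i test.fasta -appl TMHMM -dp -f tsv

The -dp flag disables the precalculated lookup, forcing a local calculation. With the same TMHMM version, you should get the same coordinates as before. Then rerun TMHMM on everything processed since the move, because those missing rows mean the proteins were never tested.

If you can't get it working quickly, run standalone TMHMM or DeepTMHMM and join the results by protein ID. If you choose DeepTMHMM, use it for the whole dataset, since its calls will differ somewhat. While you're in the properties file, check SignalP and Phobius, which are also licensed separately and probably went missing at the same time.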